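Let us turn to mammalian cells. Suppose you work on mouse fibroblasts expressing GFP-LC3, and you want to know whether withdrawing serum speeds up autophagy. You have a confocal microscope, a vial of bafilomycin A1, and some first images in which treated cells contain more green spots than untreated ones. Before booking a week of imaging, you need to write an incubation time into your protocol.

Most people would take the time that gives plenty of spots in healthy-looking cells. But lysosomal inhibitors disturb other processes, and LC3 can label aggregates and other membranes. Any such spots added by the drug get counted as flux. Neither good viability nor a beautifully linear rise rules that out.

So you need cells in which autophagy cannot be the explanation. Put the same reporter into a matched line unable to build autophagosomes, such as a FIP200 knockout. A line with substantial residual autophagy will not do.

Give both lines drug or vehicle, with and without serum. Start by sampling every half hour for two hours, aiming for about 200 cells per group and time over three independent experiments, and monitor survival. Load parallel dishes overnight with FITC-dextran and TRITC-dextran. As lysosomes neutralize, green fluorescence returns and they look yellow.

Now, for each line, medium and time, subtract mean spots per cell in vehicle from the mean in drug. Call that delta. The knockout may have aggregates already, so only its change matters.

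Here is the part to remember. The window opens when lysosomes are impaired and wild-type delta is reproducibly positive. It closes when knockout delta leaves zero, even if inhibition is still incomplete. Saturating counts or ailing cells close it sooner.

Pick one time inside the window for both media. At that very time, confirm that the confidence interval for knockout delta excludes anything big enough to alter your answer. If there is no window, change the dose or drug. Then check your finding with protease inhibitors, calibrated likewise.

For each experiment, compute log2 of the drug mean over the vehicle mean, where zero means no detectable flux. Show delta and both means too, because a high baseline shrinks the ratio. These are relative measurements, and they cannot tell you whether bafilomycin itself stimulates real autophagy.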